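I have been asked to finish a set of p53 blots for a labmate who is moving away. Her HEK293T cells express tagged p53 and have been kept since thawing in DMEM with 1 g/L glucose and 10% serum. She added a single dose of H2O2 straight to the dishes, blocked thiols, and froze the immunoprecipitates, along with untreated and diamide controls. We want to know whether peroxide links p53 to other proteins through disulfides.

Could the culture conditions have hidden the answer? That happens with cells grown at 4.5 g/L glucose, where peroxide yields almost no p53 complexes, probably because plentiful NADPH supports their rapid reduction. Exposure in PBS doesn't fix it, so I would have to grow and treat new cells in low glucose. But hers were grown and dosed at 1 g/L, so that concern doesn't apply. I'll run the frozen samples as usual, with and without reductant, and look for peroxide-induced high-mass bands that collapse to monomer.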